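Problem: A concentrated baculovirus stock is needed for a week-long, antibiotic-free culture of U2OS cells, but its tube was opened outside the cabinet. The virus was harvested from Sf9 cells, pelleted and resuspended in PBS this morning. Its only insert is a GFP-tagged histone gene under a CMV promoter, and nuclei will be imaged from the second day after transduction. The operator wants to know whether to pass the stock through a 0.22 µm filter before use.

Filter the stock as usual, then titrate it. Filtering a concentrate is a concern when the virus must deliver ready-made soluble protein, held between its nucleocapsid and envelope. That delivery can fall sharply while titre hardly moves. Here, the U2OS cells will make the tagged histone themselves from the CMV cassette. The virus only has to deliver DNA, and such stocks tolerate filtration.

Working in the cabinet, pass the suspension through a sterile, low-binding 0.22 µm filter into a sterile tube. Choose a small unit to limit the liquid left behind. Aliquot the filtrate and keep it at 4 °C for use within two weeks. Because the tube was exposed, culture a sample and replace the batch if it proves contaminated.

Apply serial dilutions to a known number of cells and count GFP-positive cells at 24 hours. Transducing units per mL equal 0.1 times the cell number, divided by the millilitres of stock giving 10% positive cells. This titre is the appropriate basis for choosing the imaging dose.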